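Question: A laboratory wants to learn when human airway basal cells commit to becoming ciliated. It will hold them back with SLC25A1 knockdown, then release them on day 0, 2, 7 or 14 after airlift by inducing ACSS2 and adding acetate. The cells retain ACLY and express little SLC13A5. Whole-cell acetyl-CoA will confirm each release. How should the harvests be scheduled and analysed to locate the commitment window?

Model answer: A timed release is informative only if it undoes the block. This one leaves the blocked pathway shut and makes its product another way. Because separate routes probably maintain separate functional pools, abundance in an extract doesn't establish that the deprived process has been resupplied.

The deprived process here is ciliated differentiation, which depends on citrate export and cleavage. In these cells ACSS2 increases total acetyl-CoA, but together with acetate it lowers ciliation beyond the effect of the knockdown. Whether that reflects pools or harm from overexpression is unsettled. Every release could pass its chemical check and still fail, suggesting falsely that commitment was over before day 0. No harvest schedule can correct that.

The laboratory should release the cells with citrate instead. It should express SLC13A5 in all arms, since the transporter alone doesn't rescue, and begin citrate on the chosen days, confirming an intracellular rise. It should first establish that citrate given throughout yields the expected partial rescue, and use that as the benchmark for later starts. Ciliated area and FOXJ1 mRNA should be scored about three weeks after each release, against age-matched, transporter-only cultures, so that late starters have equal time to respond.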